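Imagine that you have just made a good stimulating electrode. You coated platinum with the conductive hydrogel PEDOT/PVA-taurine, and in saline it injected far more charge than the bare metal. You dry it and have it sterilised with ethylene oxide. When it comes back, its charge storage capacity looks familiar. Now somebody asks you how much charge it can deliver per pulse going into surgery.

You should expect less than before. Storage capacity is measured slowly, so it can hide a loss that short pulses reveal. The evidence is modest, but drying followed by ethylene oxide appears to cause just such a loss, and only your own measurement will give its size.

So aerate the electrode, rehydrate it completely and apply balanced biphasic pulses. Turn up the current until the cathodic phase ends at −0.6 V against Ag/AgCl, after subtracting access voltage. Current times phase width, over geometric area, is your pre-implant baseline. Check again in tissue.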